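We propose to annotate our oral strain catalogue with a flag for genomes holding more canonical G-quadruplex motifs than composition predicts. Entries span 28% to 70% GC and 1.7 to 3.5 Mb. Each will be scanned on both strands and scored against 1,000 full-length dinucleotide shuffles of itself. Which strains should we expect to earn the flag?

Reviewers may object to the unequal genome sizes, but each entry has controls of its own length. My concern is that making the controls changes two things at once. If both move the outcome, their effects get reported as one. When children memorise answers to sums, easier answers can end up with longer delays, disguising forgetting. They are easier possibly because short sums leave fewer competing subtotals.

Your shuffle destroys motifs, but it also levels regional differences in guanine. Since G-rich regions produce far more than their share of accidental motifs, the expected count will be too small. The flag would often advertise uneven composition.

Expect flags to follow patchiness rather than overall GC content, and be especially wary of those earned by low-GC strains. It is a particular feature of those genomes that apparently surplus motifs often lie in G-rich tracts extending a kilobase or more. Across oral bacteria, something like four in five calls fail once local composition is respected. Please award the flag only against about 1,000 randomizations that preserve dinucleotides within each 1-kb window, with windows rejoined in order before scanning. Add a 200-bp sensitivity analysis, and print raw counts beside each flag.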